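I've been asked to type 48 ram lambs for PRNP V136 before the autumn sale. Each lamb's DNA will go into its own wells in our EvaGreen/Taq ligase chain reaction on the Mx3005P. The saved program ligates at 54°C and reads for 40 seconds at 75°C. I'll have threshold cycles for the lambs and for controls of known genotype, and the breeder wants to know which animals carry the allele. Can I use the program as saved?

The 40-second read makes me pause, so let me recall when it causes trouble. In this assay it brings wild-type background up about two cycles sooner than a 30-second read does, and the detection and quantification limits become about three times worse. If I were looking for a trace of V136 in a large pool, I would cut it to the shortest hold the machine handles reliably.

But each well here represents one animal. A lamb has the allele on neither, one or both of its chromosomes, so the fractions I need to recognise are 0%, 50% and 100%. Even a heterozygote is far above the region around 1% and below where the lost sensitivity counts. Anything from 30 to 40 seconds is adequate for typing individuals, and editing the program would give the breeder no better answer.

I'll set up cold as always, include the known genotypes and a no-template well, and call each lamb against those controls. The saved program runs as it is, with its 40-second read.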